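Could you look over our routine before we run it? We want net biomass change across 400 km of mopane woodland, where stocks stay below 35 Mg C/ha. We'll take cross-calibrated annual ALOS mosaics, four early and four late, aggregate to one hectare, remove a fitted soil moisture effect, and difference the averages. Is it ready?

Saturation is the usual concern, but your stocks sit below the 50–75 Mg C/ha where it sets in.

I'd pause over applying a physical correction to data that someone else has stitched together and processed. Joining observations from different dates leaves offsets, and later processing can loosen their link to whatever caused them.

Your offsets follow satellite paths, with wetter late images typically mimicking growth and wetter early ones mimicking loss. Half a decibel over eight years looks like 1.5% a year, enough to swamp a real trend of a few tenths of a percent.

So it isn't quite ready. Soil moisture can explain little of the striping in annual mosaics, probably in part because of the provider's own adjustments. Make change maps for all 16 early–late pairs, and divide them by days between acquisitions to separate the path combinations. In windows of 240 by 90 km, flag segments whose change quartiles fall outside the 10th–90th percentile range for that window. Slide the window by thirds, mask areas flagged more than half the time, and weight each year by its remaining pairs when you composite.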